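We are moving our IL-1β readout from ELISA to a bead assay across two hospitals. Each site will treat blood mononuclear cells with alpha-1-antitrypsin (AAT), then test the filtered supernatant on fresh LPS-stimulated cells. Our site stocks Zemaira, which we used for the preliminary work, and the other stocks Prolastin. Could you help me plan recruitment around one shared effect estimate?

Supply both hospitals with one thiol-rich lot. Whatever the readout, suppression tracks AAT's free Cys232, abundant in Zemaira, whose purification includes reduction. Thiol-poor Prolastin will probably contribute almost nothing, diluting your pooled effect and mimicking a site difference. ATP-triggered assays give the opposite ranking and cannot guide you.

After buffer exchange, measure each lot's thiols fluorimetrically, subtract the blank, and divide by protein molarity (4 mg/ml is about 77 µM). Compare against known active material. Because evidence is limited, pilot both products within donors, then set recruitment from your chosen lot.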